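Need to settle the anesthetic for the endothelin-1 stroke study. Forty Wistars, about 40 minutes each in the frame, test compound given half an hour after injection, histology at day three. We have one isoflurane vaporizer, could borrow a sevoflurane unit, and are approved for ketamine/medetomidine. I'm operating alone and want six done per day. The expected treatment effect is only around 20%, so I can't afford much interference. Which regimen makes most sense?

I'd use isoflurane. It is adjustable, wears off quickly and makes six a day realistic on your own. It can be neuroprotective, but brief, equal exposure in both groups keeps that manageable.

- Induce at 4% and maintain at about 1.5 to 2% in 30% oxygen through a frame nose cone, with scavenging.
- Hold rectal temperature at 37°C, and monitor breathing and oxygen saturation.
- Keep recovery cages half over a 37°C mat for about six hours. Thermoregulation stays impaired after isoflurane, so unwarmed rats can lose 2 to 3°C within an hour of waking, just as your compound is acting. Cooling protects the brain and might enhance a drug's effect even if both groups cool equally. Check that both stay near 37°C from waking, ideally with implanted loggers through 24 hours.
- Give local bupivacaine, up to 2 mg/kg, and buprenorphine at 0.03 to 0.05 mg/kg before incision, with identical follow-up doses. Avoid NSAIDs if your protocol allows, since they can affect the inflammatory response.
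- Fix the time from endothelin injection to switching off, so every rat gets the compound in the same state. Dosing awake at 30 minutes is convenient unless it is intravenous.
- Randomize three treated and three vehicle rats each day, using coded syringes.

Sevoflurane, at about 2.5 to 3.5%, gives slightly faster recovery but is also neuroprotective, so I'd borrow it only as a backup or to match earlier data. I'd avoid ketamine/medetomidine. Ketamine blocks NMDA receptors, while medetomidine causes hyperglycemia, vasoconstriction and cooling, all overlapping your treatment window.

If your compound acts on NMDA or GABA receptors, or isoflurane leaves the lesions too small, implant a guide cannula and inject endothelin in awake rats about a week later. That removes anesthesia from the stroke altogether, but needs an extra session and approval, and usually a lower endothelin dose.

Variability may be a bigger threat than the anesthetic. Twenty per group gives 80% power for a 20% effect only if the standard deviation is about 22% of the mean or less, and endothelin lesions often vary more. Pilot about six rats first, using single-use aliquots from one endothelin batch and leaving the needle in place for five minutes after infusion. If the spread is nearer 30%, plan on about 36 per group.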